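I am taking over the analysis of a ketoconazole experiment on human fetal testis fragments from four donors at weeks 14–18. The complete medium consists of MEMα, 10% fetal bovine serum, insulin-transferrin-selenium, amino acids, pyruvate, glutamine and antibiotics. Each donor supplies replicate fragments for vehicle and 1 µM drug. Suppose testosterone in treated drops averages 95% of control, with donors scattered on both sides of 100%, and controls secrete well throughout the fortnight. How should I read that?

My first reading would be that the treatment had not produced a clear androgen deficiency. Is there a reason to distrust that?

I would hesitate if every arm contained hCG. In human fetal testis explants grown with serum, ketoconazole lowers testosterone without that hormone, whereas adding it can leave no clear suppression. The evidence for this is thin and labs get different results, so anyone using hCG should check the drug with and without it. Our ingredient list, however, contains no hCG. There is none to withdraw, and the ordinary analysis applies.

First, I will confirm that the assay's quality controls passed and that the readings lie above its quantification limit.

Second, I will average replicate fragments within each donor and arm, then calculate percentage suppression as 100 × (1 − treated/vehicle). That gives me four independent values, whose mean and confidence interval I will report.

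Third, I will examine early and late collections separately, in case the overall average conceals a change with time. Our controls remain productive, so I have no reason to shorten the culture or stimulate them.

Fourth, I will look at the scatter among fragments. At these ages I would expect a fall of only about a third, which uneven tissue could make hard to see. A wide interval would leave the size of the effect unsettled.

Fifth, I will check the drug stock, dilutions and dosing records. If they are in order, the next thing to try is a ketoconazole titration at constant DMSO, with histology and a cell death stain to check for toxicity.

With those readings, I would report that suppression was not demonstrated, proceed to the titration, and hold off attributing any tissue outcome to low androgen.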